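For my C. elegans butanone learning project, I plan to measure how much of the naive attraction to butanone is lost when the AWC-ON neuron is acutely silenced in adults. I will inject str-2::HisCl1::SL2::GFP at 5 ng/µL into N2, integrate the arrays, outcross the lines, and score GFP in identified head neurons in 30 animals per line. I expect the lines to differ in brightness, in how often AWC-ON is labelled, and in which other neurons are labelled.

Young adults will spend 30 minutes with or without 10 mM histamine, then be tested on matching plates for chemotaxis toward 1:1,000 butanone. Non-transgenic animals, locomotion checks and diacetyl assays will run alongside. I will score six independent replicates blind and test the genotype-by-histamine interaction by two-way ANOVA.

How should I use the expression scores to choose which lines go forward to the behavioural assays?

The fraction of attraction lost will only mean what I want it to if histamine silences AWC-ON in nearly every animal and leaves other relevant neurons alone. Chemotaxis is a population measure, so a line labelled in 70% of animals would probably understate the loss, however bright it is. Brightness is a rough guide to channel dose, but more expression also risks disturbing the neuron without histamine.

The expected pattern is one labelled AWC per animal, on either side, since the choice is random. Frequent labelling of both would suggest leaky expression or altered cell identity, and either would muddy the result. Faint ASI expression is plausible with this promoter and may be unavoidable. Strong expression there, or in other sensory neurons or interneurons, matters more, because silencing those cells could change butanone chemotaxis while sparing diacetyl responses and movement.

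Several other worries are already covered. Integration removes mosaic array loss, and outcrossing clears most unlinked mutations. Non-transgenic animals will reveal effects of histamine itself, and histamine in the assay plates prevents recovery during the test. An insertion effect would survive outcrossing, but it is unlikely to recur in independent integrants, and the untreated transgenic group will show whether baseline attraction is intact.

Thirty animals can separate a mostly labelled line from a patchy one, though they cannot meaningfully rank 28 against 29. The scores are therefore best used as thresholds, fixed before I see any behaviour.

I will take forward two or three independent lines with exactly one AWC labelled in at least 27 of 30 animals and nothing beyond faint ASI elsewhere, using clear, consistent brightness only to break ties. I am fairly confident that this ordinary selection is enough, and the assays can go ahead as planned, with each line reported separately.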